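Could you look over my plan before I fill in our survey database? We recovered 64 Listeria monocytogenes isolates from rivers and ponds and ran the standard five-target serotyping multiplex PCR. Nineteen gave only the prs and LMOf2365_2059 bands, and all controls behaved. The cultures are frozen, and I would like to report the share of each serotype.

The usual key reads those bands as 1/2b, 3b or 7, but it tracks markers that strains can gain or lose without changing antigens. The same pattern comes from 4b strains of sequence type 782, which lack LMOf2365_1900, and from 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, and repeating the PCR only reproduces their bands. Before entering serotypes, sequence the nineteen and cluster them with references of known serotype by core-genome multilocus sequence typing, or test them with full O and H antisera.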